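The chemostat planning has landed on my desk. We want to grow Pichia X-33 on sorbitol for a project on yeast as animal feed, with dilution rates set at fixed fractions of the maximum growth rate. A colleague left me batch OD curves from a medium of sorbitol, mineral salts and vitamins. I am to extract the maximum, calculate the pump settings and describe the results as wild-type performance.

Curves like these come about when someone reads "wild type" on the tube and reasonably leaves out amino acids. X-33 grows, so nothing looks wrong. Yet it makes histidine poorly because of a C557G substitution in His4, and the slope may reflect that bottleneck. Every pump setting would inherit the error.

I'll repeat the batches with L-histidine in the inoculum culture as well as the main vessel. Yeast need roughly 10–15 mg per gram of dry weight, so my target of 4 g/L calls for about 60 mg/L. Replicates will get none, 60 or 120 mg/L, and I'll regress hourly ln(OD) on time within the exponential stretch to obtain µ.

Growth on sorbitol is slow anyway, so the bias could be small. Calculating 1 − µ(without)/µ(with) will tell me. Once doubling the dose adds nothing, I can set the pumps, keeping histidine in the feed.

The wild-type claim needs a separate run with Y-11430 (CBS7435). GS115 passed over 70 additional mutations to X-33, and no supplement will undo those.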